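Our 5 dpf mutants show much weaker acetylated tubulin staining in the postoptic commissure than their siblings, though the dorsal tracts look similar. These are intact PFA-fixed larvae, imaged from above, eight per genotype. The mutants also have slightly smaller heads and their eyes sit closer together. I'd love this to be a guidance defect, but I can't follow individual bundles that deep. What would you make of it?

I wouldn't call it a guidance defect yet. My first suspicion is the view: the commissure lies deep between the pigmented eyes, so closer eyes could block more light. Normal dorsal tracts don't control for that, or for antibody penetration.

The quickest test is to dissect the brains from your stained larvae and image them ventral side up with identical settings. If the difference disappears, it was optical. If staining stays weak, dissect a fresh batch before staining, with both genotypes in one tube. Cryosections are a good fallback.

The likeliest biological explanation is abnormal ventral forebrain patterning, since close-set eyes suggest reduced Hedgehog or Nodal signalling. That can disrupt the commissure secondarily, so check shha, nkx2.2a and pax2a at about 24 hpf. Delay or neuron loss could also thin it, which careful staging, HuC/D and activated caspase-3 staining would help reveal.

For guidance itself, stain at 28 to 36 hpf, when the commissure is shallow and its bundles are distinct. Mount about fifteen embryos per genotype face on, from two or three clutches, and score crossing and bundle width blind before genotyping. Axons that stall or stray despite normal patterning and neuron numbers would support your idea, whereas a thin commissure on the correct route points towards fewer axons.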